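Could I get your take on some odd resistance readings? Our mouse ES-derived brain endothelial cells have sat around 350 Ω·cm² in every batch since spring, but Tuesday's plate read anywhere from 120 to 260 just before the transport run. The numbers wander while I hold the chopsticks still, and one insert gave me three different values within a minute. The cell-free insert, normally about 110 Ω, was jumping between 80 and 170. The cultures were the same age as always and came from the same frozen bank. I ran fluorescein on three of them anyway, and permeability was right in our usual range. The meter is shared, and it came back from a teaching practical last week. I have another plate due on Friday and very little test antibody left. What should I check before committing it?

Suspect the electrode or meter. A cell-free insert can't really swing like that, and normal fluorescein permeability says the barrier was fine.

Connect the meter's test resistor and wiggle the plug. If the reading wanders, charge or replace the battery and check the socket. If it holds, the electrode is probably dirty, dried out or has a damaged lead. Clean it with enzymatic detergent, rinse and soak it in saline overnight, then try a few minutes in dilute bleach if the manual allows. Jumps when you flex the cable mean it needs replacing.

Before Friday, look for a blank steady near 110 Ω, with both tips submerged and the charger unplugged. Failing that, borrow a meter or qualify sister inserts with fluorescein. If either gives your usual values, commit the antibody.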